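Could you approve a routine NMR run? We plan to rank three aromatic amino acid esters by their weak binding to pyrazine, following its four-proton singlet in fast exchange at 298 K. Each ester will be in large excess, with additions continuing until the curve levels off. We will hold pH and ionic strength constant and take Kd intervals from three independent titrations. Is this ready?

Each affinity will rest on one signal, so I looked for an analytical choice that your repeats would hold fixed. Such choices can shift an answer without widening its error bars. In cancer data, for instance, two ways of quantifying a weakly expressed gene can support different survival conclusions for the same patients.

In titrations, that choice is usually which proton to follow, since different protons on one molecule can give Kd values that reverse a ranking. But this requires distinguishable protons. Pyrazine's four are equivalent by symmetry, and fast exchange keeps them in one peak. The esters are almost entirely unbound, so they offer no useful alternative.

You have no rival probes to compare or pool. Fit the singlet and rank the esters using your replicate intervals, as planned.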